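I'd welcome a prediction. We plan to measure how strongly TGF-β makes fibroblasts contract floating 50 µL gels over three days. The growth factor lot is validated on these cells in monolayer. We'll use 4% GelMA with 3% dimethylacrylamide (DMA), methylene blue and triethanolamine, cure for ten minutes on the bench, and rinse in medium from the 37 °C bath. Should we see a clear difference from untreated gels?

Inactive growth factor would be the common fear, but your validation covers that. My attention goes to the gap between a gel becoming solid and becoming clean. Brief polymerisation can leave cells steeping in reactive leftovers, and an assay of their collective work then reflects how many survived.

In your case, most of the DMA may outlast the cure, and its toxicity climbs with temperature, probably as uptake accelerates. I'd expect heavy losses in both groups, however fast you rinse. Any difference in contraction would probably shrink, suggesting falsely that the cells ignore TGF-β in this matrix.

Bring the DMA down to 2% at most, and move both illumination and rinsing to 4 °C. Give each gel two ten-minute rinses in 3 mL, put it in new medium, and only then let it warm. Check viability and spreading through the first week in a pilot before choosing when to treat. Finally, a stiffer gel contracts less, and precooling stiffens certain GelMA formulations, so cool all batches for the same time and measure their stiffness when you switch.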